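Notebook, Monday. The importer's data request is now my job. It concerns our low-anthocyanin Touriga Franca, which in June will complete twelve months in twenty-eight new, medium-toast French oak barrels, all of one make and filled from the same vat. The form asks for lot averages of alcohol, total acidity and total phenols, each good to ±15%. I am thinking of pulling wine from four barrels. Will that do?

Four barrels is the custom, and its weakness is that it assumes every measure varies only a little. In this kind of wine, after a year in new oak, that fails for free pigments measured as Somers–Evans total anthocyanins. They vary by 30–50% between barrels, so ±15% can take dozens.

But the importer wants alcohol, acidity and total phenols. None of those relies on the anthocyanin figure, and all three are steady enough across such barrels for three or four to suffice. I'll pick four at random in June, run the routine analyses and send the averages.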